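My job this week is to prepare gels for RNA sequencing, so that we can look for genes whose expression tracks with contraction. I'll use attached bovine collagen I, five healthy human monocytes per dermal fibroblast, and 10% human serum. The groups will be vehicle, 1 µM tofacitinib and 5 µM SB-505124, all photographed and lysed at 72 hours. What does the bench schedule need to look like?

Most people would add both drugs at casting. That suits SB-505124, which works immediately but not when added a day late. My tofacitinib gels, though, would still contract strongly, and I'd be sequencing samples without the contrast I need. Tofacitinib strongly inhibits these gels when added at 24 hours, for reasons still unresolved. I'll pilot both times against vehicle with our fibroblast donor, checking viability and phospho-STAT3 before believing any negative. Unless that pilot disagrees, SB-505124 goes in at casting and tofacitinib goes in 24 hours later.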